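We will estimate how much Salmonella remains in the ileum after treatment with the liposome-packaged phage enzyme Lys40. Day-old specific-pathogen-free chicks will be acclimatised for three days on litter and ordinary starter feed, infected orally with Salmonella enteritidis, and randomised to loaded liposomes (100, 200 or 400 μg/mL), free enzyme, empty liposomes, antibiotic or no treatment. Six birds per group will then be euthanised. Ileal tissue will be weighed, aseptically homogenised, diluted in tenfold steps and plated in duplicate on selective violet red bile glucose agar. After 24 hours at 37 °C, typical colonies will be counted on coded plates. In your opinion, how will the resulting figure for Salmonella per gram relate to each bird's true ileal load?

Let's start with what the plate selects. Bile salts and crystal violet suppress Gram-positive bacteria, and glucose fermentation gives purple-red colonies. Salmonella does that, but so do E. coli, Klebsiella and other Enterobacteriaceae, so we cannot separate them by picking typical colonies.

How many competitors should we expect? Specific-pathogen-free chicks still acquire gut flora, and litter and ordinary feed supply it within days. As rough estimates, we might have 10^6 to 10^8 other Enterobacteriaceae per gram of ileum with contents, fewer in rinsed tissue, against 10^3 to 10^6 Salmonella. The background only has to equal Salmonella to double our figure, and it will probably exceed it.

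Now suppose treatment cuts Salmonella from 10^6 to 10^3 against a steady background of 10^7. Our count falls by about 9%, hiding a thousandfold kill. Conversely, an antibiotic or liposome that kills commensals could look effective without clearing Salmonella. Dilution cannot help, because it thins both populations equally.

So our figure will represent total culturable Enterobacteriaceae and will overestimate Salmonella, potentially by orders of magnitude, by a factor that varies among birds and is worst where clearance is best. We should instead use XLT4 or XLD agar and confirm representative colonies by serology or PCR, adding selection for a resistance marker if the challenge strain already has one. Uninfected birds would check the background, and parallel enrichment would detect Salmonella below the plating limit.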